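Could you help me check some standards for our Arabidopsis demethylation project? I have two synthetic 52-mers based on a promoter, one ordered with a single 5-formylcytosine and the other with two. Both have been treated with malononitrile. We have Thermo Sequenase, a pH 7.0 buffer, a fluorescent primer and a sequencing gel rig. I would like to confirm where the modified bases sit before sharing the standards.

Bands on a sequencing gel arise wherever a strand stops growing, whether it has taken up a terminator or the polymerase has simply paused. At pH 7.0, your enzyme inserts both A and G opposite the malononitrile adduct, and it pauses after A. Although the adduct is known for reading as T, extra dATP would just put more truncated product in every lane.

1. Bias the mix towards G, which matters most. Use final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP.
2. Prepare six 10 µL reactions per standard, each containing 3 pmol primer, 4 pmol template and 2 U enzyme.
3. Give four tubes one terminator apiece: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. The adduct causes some ddGTP termination, so it could pass for C in these lanes.
4. Give the fifth 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis. Hold the pH at 7.0, where this base is protonated and prefers the adduct to T. Use less if template T positions produce bands.
5. Leave the sixth without terminator. Incubate all six at 60 °C for two hours, since insertion at the adduct is slow.
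6. Run the gel, and assign an adduct only where the fifth lane has a strong band beyond the background in the sixth.

Should the sixth lane show heavy pausing, reduce the dATP:dGTP ratio again, scaling each ordinary terminator with its dNTP. Compare stalled with full-length product and look for new stops caused by scarce dATP. Some pausing may survive, and mass spectrometry of the stalled strand can identify the inserted base.

Treat the result as qualitative. Support is limited to short synthetic templates, so retest the ratio if you change enzyme, pH or length. The recipe is unvalidated for plant genomic DNA or PCR, and it would undermine a C-to-T conversion assay.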